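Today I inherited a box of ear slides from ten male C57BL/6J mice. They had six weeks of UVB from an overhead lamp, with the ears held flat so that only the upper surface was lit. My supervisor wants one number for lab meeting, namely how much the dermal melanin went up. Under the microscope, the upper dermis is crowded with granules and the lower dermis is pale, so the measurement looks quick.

That paleness could itself be a response. Shaded dermis can fall below normal while the ear's dermal total hardly shifts, so upper over lower would overstate the rise. Only one lab has reported this, so I should check it here.

I need matched sham ears, stained and thresholded with ours. I will average dermal melanin area per millimeter for each mouse, then divide treated by sham means for upper, lower and both together, adding confidence intervals. My supervisor gets three numbers, and only the combined one can show net gain. Failing shams, I will report just the asymmetry.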